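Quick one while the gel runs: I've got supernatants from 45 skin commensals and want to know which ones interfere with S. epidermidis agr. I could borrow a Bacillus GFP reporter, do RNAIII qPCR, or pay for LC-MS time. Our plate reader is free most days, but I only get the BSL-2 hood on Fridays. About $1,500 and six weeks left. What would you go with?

I'd borrow the reporter for all 45, then confirm the best five or so by RNAIII qPCR. The screen is cheap and mostly needs the plate reader, whereas LC-MS won't tell you what is active. First check that the reporter carries S. epidermidis AgrC matching your strain's agr type. If it doesn't, go straight to qPCR on pools of three and split the positives.

Order the matching autoinducing peptide now, or activate with filtered stationary-phase supernatant from your target strain. Filter and aliquot everything on the first Friday, and check that your local rules allow sterile filtrates on the bench.

Use weeks one to three to pilot and screen twice, with supernatants at 5% and 20% and the reporter about 80% activated. Include medium-only controls, read OD alongside GFP, and neutralize the samples, since acid and antimicrobials can both mimic inhibition. Anything that kills Bacillus needs diluting or testing by qPCR. If you also run supernatants alone, wait for qPCR before calling any an activator, because some peptides that inhibit agr in S. epidermidis partly activate it in Bacillus.

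On Fridays four and five, treat S. epidermidis with the hits, harvest in late exponential phase, and freeze stabilized pellets. Start cultures early enough to finish that day. Extract with bead beating and measure RNAIII against gyrB.

Allow roughly $400 for screening and $800 for qPCR, keeping the remainder and week six for repeats.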